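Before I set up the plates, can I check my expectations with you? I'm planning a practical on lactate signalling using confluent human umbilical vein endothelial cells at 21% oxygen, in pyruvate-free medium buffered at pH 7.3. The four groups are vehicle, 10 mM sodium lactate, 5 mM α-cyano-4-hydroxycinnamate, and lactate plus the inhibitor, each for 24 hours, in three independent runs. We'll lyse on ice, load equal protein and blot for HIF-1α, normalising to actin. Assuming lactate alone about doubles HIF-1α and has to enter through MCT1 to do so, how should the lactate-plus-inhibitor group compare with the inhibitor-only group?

The thing I pause over is 5 mM CHC for a full day. That is a substantial exposure, and it blocks the mitochondrial pyruvate carrier as well as MCT1, so could HIF-1α end up low simply because the cells are sick?

For that to mislead you, the cells would have to be so damaged that they could no longer accumulate HIF-1α, or lactate would have to make the drug much more toxic. Neither seems likely here. HUVECs make most of their ATP by glycolysis, so restricting mitochondrial pyruvate use costs them relatively little, and a confluent monolayer has modest growth demands. Equal protein loading takes care of a small loss of cells. Most usefully, both groups in your comparison get the same CHC for the same time. Any general drag on protein synthesis is shared, and a lactate response that survived would still show as a rise above that baseline. So I wouldn't change the design over toxicity.

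Now follow the lactate. It enters through MCT1 and is oxidised to pyruvate, which inhibits the prolyl hydroxylases that mark HIF-1α for destruction at 21% oxygen. CHC inhibits MCT1 at submillimolar concentrations, so 5 mM should suppress most of the uptake even against 10 mM lactate. With entry blocked, the added lactate has little left to act on.

I'd therefore expect lactate plus inhibitor to look about the same as inhibitor alone. If vehicle is 1 and lactate is about 2, the ratio between the two CHC groups should be near 1, with at most a small residual rise. CHC alone needn't sit exactly at the vehicle level, since it also alters how cells handle their own lactate and pyruvate, which is why it is the right reference. Calculate lactate's fold effect with and without CHC within each run, and go ahead with the four groups.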